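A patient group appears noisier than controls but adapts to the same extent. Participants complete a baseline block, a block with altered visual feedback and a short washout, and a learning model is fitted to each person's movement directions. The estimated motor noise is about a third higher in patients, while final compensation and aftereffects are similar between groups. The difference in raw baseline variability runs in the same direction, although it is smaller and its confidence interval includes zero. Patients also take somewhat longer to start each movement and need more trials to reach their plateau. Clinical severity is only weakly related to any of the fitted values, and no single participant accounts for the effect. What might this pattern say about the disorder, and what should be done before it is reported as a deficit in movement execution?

The pattern suggests that the capacity to adapt is preserved, while movements are prepared or corrected less efficiently. It does not yet establish an execution deficit, because fitted motor noise absorbs whatever the model cannot explain.

Since the gap is larger in the fit than at baseline, I'd first suspect variability that emerges during learning. Planning noise appears to grow with the fast learning state, and a model with constant variances can count that as execution noise. Slower initiation and a later plateau would fit hesitant or inconsistent aiming, and a poorly captured learning curve would also inflate the estimate. A real execution deficit remains plausible, since noisier movers may sensibly correct less after each error. The baseline interval may include both zero and a one-third increase, and weak severity correlations say little in a modest sample.

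The quickest check is to plot residuals from each person's noise-free model curve by group and phase. An execution deficit predicts extra scatter throughout, including late baseline and plateau. An excess confined to early learning suggests aiming or planning noise, especially if lag-one autocovariance rises too, since execution noise provokes opposite corrections and lowers it. Long runs of same-signed residuals can also mean misfit or drift. Then refit hierarchically with two rates and separate planning and execution noise, allowing learning rate, retention and noise to differ by group. Add fast planning variance proportional to the squared fast state and see whether the execution gap survives. That scaling may not hold in patients, so compare it with constant noise and noise that differs by phase. Also simulate groups with equal execution noise but different learning curves or planning noise scaling, and see whether the original pipeline manufactures the effect. Compare movement speed, medication and any tremor, and put confidence intervals on the compensation and aftereffect differences before calling them preserved.

If more testing is possible, about 100 unperturbed reaches without visual feedback, at matched speed and with ample preparation time, would give an independent estimate. Add a position sense test, since sensory loss can look like motor noise. Until then, I'd report greater estimated trial-to-trial variability and slower adaptation to a similar final level, leaving the source open.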